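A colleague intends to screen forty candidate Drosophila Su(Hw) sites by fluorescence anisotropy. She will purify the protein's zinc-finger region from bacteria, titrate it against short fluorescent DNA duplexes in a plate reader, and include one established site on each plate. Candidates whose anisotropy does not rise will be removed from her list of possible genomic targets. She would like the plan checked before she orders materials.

The rule for removing candidates needs revision. There is a warning from another fly insulator protein: in gel shifts with GST fusions, the 11 fingers of CTCF miss some Bithorax complex sites bound by an equal mass of full-length CTCF. That does not show that Su(Hw) will do the same in a plate reader, but she should check before relying on a fragment. Her established site cannot do that job, since the CTCF fingers also bind some sites while missing others.

She should prepare full-length Su(Hw), confirm that it binds the established site, and use it for the main titrations. An unrelated duplex and the purification tag alone should serve as negative controls. If she wants to keep using the finger region, every duplex that gives a flat curve must be retested with the whole protein before it is scored as unbound in those conditions. Positives will be in vitro binders, and calling them occupied genomic targets will require ChIP.

The recommendation is to order the duplexes and make full-length Su(Hw) the screening reagent.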